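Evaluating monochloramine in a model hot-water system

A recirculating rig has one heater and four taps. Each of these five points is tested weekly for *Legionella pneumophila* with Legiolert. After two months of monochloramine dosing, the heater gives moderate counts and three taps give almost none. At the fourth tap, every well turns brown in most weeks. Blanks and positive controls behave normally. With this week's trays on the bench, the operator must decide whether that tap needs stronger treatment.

Such readings arise whenever something turns the medium brown or turbid, and other bacteria can do so. One that colonizes a tap can saturate its trays for months while the heater gives true positives. Controls and dilutions cannot identify what grew.

Before discarding trays, reporting counts or changing the dose, proceed as follows.

1. Under BSL-2 containment, sample randomly chosen large and small positive wells from every tray for species-specific PCR.
2. If all n wells confirm, report the most probable number (MPN) with n. The one-sided 95% lower bound on the true-positive fraction is 0.05^(1/n), or 74% for ten wells.
3. If any fail, test the remaining positives and recalculate from confirmed large and small wells, or declare the tray unquantifiable. MPN is nonlinear, so never multiply it by the confirmed fraction.
4. Streak failed wells onto buffered charcoal yeast extract agar, retest colonies, and identify recurring interferents by 16S rRNA gene sequencing.

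Readings from discarded trays remain presumptive. Resample, collecting about one liter per point to allow plating and direct qPCR too. Finding false positives does not establish that dosing worked.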